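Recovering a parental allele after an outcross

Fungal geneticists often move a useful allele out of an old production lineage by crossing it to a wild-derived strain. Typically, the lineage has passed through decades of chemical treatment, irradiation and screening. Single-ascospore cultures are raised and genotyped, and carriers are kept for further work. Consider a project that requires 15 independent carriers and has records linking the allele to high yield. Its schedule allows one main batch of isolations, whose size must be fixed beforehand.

A collection of progeny is formed in two stages. Meiosis distributes the alleles equally, and then germination and purification determine which products remain to be counted. Translocations and damaging mutations accumulated during strain improvement can make the second stage unequal. Thirty cultures may therefore contain far fewer than 15 carriers, however impartially they were chosen.

Begin with the parents' histories. Equal segregation is a fair default for wild strains of matching karyotype, but it needs checking after mutagenesis or rearrangement.

Then measure the carrier frequency, p, in the actual cross. This matters more than any statistical margin. Use existing counts of unselected viable offspring, or genotype a preliminary 50–100. Where neither is possible, assume a low frequency and freeze reserve ascospores. Shortages can be substantial: MAT1-2 makes up only around a quarter of offspring from Trichoderma reesei RutC30 and a CBS999.97-derived partner. Spore death is a plausible but unconfirmed cause, and other pairs may behave differently.

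Do not substitute the yield records for this count. An allele that becomes more common toward the top of a yield ranking may still be uncommon in the population as a whole.

Now calculate the batch. Obtaining k carriers takes k/p cultures on average, while about 95% assurance requires the smallest n such that np − 1.645√(np(1−p)) ≥ k − 0.5. For 15 carriers at an illustrative p of 0.30, these numbers are 50 and 70. Recalculate at the lower confidence limit for caution, so that a limit of 0.20 gives 107. Divide by the establishment rate, which at 75% means picking 143 germlings.

When isolating, avoid favouring vigorous spores. For T. reesei, distribute about 30 per water-agar plate, wait at least 48 hours at 30°C, and transfer all germlings from every plate used.

Finally, genotype the batch, using both fertile testers if the locus is mating type. Compare the carrier fraction and its binomial interval with the planned value before sizing another batch.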